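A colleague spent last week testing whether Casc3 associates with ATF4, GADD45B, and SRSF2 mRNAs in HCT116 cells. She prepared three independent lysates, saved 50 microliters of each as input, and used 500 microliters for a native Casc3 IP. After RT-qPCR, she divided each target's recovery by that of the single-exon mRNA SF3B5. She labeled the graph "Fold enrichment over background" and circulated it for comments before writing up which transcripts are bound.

The graph shows Casc3's preference for spliced RNA over SF3B5 and should be relabeled accordingly. Background has not yet been measured. Single-exon RNAs as a group crosslink to both Casc3 and eIF4A3 above controls, so SF3B5 may carry real signal. Were it enriched fourfold, a target enriched fourfold would plot at one and be written off.

The essential repair is to repeat the experiment with a parallel IP containing the same amount of isotype-matched antibody. With her volumes, percent input is 10 × 2^(Cq_input − Cq_IP). She should divide the Casc3 value by the isotype value separately for every primer pair, present both values, and summarize log ratios across lysates. SF3B5 and one or two other intronless mRNAs belong on the graph as a comparison class, backed by no-RT reactions.

Her original numbers may turn out to be close. The literature is inconsistent, and SF3B5 can appear negative in qualitative native eIF4A3 RIP. She can settle this for her protocol with a confirmed Casc3 knockdown. Target recovery should drop, while a valid negative will remain near the isotype level with or without knockdown.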